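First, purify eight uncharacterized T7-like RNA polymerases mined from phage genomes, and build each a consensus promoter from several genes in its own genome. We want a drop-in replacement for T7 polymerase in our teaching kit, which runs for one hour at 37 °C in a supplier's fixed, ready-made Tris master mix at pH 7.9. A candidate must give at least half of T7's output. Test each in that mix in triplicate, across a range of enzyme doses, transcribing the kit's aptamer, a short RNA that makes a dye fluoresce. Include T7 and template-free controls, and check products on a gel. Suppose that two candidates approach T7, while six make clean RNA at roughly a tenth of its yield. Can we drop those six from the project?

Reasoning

A tenth of T7's yield is five times below the cutoff, so I would need a large, correctable handicap to justify keeping these six. Could the master mix be one? Besides buffering the reaction, it fixes magnesium, salt and pH at values presumably chosen for T7. Another polymerase might do far better in different conditions, or below 37 °C. But the kit cannot offer different conditions. An enzyme that dislikes this mix, or fades during the hour, has failed the actual job.

What about the promoters? A consensus recruits the polymerase, but it also sets the first transcribed bases, which influence how often initiation aborts. Some of these promoters may be imperfect. Still, each comes from several sites in the enzyme's own genome, and clean product shows that it is recognized and used. The same design also gave two strong performers. I cannot exclude gains from promoter engineering, but nothing here points to a fivefold rescue, and there are already better candidates.

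Could the aptamer be hiding good transcription? It has to fold as well as be made, and altered starting bases might dim it. In that case, though, I would expect a strong gel band alongside weak fluorescence. The gel shows RNA independently of aptamer folding and would also reveal degradation or extended products. These six are described as making clean RNA in low yield, while the template-free controls account for dye background.

Might the enzyme preparations themselves mislead? Each addition brings storage buffer and some inactive protein along with working polymerase. A single dose could therefore be unfair, but a range gives partly active preparations room to catch up and exposes inhibition at the high end. Ordinary scatter among triplicates is also very unlikely to turn fifty percent into ten.

Yes, drop the six. I am confident that the test answers the question the kit poses, and the project can move forward with the two that approach T7.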